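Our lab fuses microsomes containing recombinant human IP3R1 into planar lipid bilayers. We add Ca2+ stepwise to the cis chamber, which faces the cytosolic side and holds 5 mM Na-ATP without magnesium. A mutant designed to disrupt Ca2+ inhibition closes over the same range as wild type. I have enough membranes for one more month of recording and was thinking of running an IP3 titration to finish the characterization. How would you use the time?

Spend the month on ATP. Your cis solution contains about thirty times the receptor's EC50 for free ATP, and such saturation can make an impaired channel close as though it were normal. An IP3 titration would leave that problem in place.

Start each bilayer with 100 µM Na-ATP and 1 µM IP3 on the cis side, leaving magnesium out. Step free Ca2+ through 0.05, 0.2, 1, 10, 30, 100 and 300 µM. Closure should now need more Ca2+, so continue until wild type turns off, and collect most of your independent bilayers across that region.

Do not reuse your table of Ca2+ additions, because ATP was supplying some of the buffering. Choose an appropriate chelator, recalculate the additions and measure the resulting free Ca2+.

Run a few 5 mM ATP bilayers alongside. If the mutant activates normally but resists closure only at low ATP, you have an ATP-dependent inhibition defect. Confirm it with 10 µM IP3 and show that opening still requires IP3. The precedent covers just one site, so the side-by-side comparison is your test.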